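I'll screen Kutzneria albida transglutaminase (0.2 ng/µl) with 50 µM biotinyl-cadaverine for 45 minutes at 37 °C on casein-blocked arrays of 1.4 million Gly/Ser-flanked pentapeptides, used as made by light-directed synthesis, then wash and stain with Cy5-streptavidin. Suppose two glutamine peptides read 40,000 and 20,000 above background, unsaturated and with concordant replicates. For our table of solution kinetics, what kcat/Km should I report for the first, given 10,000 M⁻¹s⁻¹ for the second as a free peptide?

Doubling the reference value would require signal to track conversion, with both spots holding equal amounts of equally accessible peptide that reacts as it does in solution.

Substrate exhaustion looks modest. Taking the enzyme as roughly 26 kDa, you have about 8 nM. At 10,000 M⁻¹s⁻¹ for 2,700 seconds, the second peptide would reach roughly 19% conversion, and twice that conversion would require about 2.3 times the rate constant. The 50 µM amine is in ample excess over surface peptide, although it may not saturate the enzyme.

The larger uncertainty is what each spot contains. Light-directed synthesis gives sequence-dependent yields, and nothing has been purified or quantified. As a rough illustration, 90% versus 98% per step over five residues gives 59% versus 90% full-length product, already a 1.5-fold difference. Tethering and Gly/Ser flanks can plausibly shift relative reactivity by twofold or more as well. Replicates share these biases, so their agreement does not remove them.

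Detection can also saturate before the scanner does. A streptavidin monolayer holds only roughly 5 pmol/cm², so 19% labelling of a spot bearing a few tens of pmol/cm² would already fill it, compressing real differences. Together these effects could match or exceed your twofold contrast, and even reverse the ranking in solution.

You should not report a kcat/Km for the first peptide from these data, including 20,000 M⁻¹s⁻¹. Enter "not determined" and list the twofold array signal separately. To fill the entry, measure initial rates for the purified free peptide across concentrations, alongside the second peptide under the same amine and buffer conditions.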